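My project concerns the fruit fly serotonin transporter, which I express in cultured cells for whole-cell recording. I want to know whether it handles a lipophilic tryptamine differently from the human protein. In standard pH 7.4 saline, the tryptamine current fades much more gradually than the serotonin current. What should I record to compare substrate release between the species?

Use external pH 5.5 from the start, because neutral tryptamine enters cells and later leaks out, restarting transport. Some rebinding survives acidification, so switch from substrate directly into saturating blocker at that pH, within 100 ms. For the human protein, use 100 µM cocaine. Compare exponential decays against identically treated serotonin. The gap may close completely, and only a remaining gap suggests slower release or conformational change.

Outcomes are inconsistent across labs, so run buffer washes alongside, and first establish the fly transporter's acid tolerance and a blocker that captures it quickly.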